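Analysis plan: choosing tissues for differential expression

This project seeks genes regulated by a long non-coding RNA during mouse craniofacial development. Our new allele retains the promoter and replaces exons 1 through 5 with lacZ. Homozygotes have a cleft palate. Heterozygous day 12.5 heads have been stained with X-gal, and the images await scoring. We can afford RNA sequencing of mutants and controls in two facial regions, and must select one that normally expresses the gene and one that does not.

The natural first move is to dissect a blue region as the expressing tissue and a white one as the comparison. However, a replacement starting in exon 1 can cause a phenotype while failing to report, even with its promoter retained. A white palate could then be misclassified, and local effects of losing the RNA misread as secondary effects from elsewhere. Direct evidence for such failure is confined to Hotair, so we regard our allele as untested and will check it before dissecting.

1. We will map the endogenous RNA by in situ hybridization in day 12.5 wild-type heads.

2. We will stain about five heterozygotes for up to 24 hours with wild-type littermates and an established lacZ line, allowing a score of no specific staining.

3. If stain and RNA agree, staining will guide dissection. If RNA is present and the established line stains but heterozygotes do not, hybridization will define both regions. If neither signal appears, we will examine other stages before sequencing.

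The full deletion will supply the mutant tissue in every case, because it provides the surer null.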